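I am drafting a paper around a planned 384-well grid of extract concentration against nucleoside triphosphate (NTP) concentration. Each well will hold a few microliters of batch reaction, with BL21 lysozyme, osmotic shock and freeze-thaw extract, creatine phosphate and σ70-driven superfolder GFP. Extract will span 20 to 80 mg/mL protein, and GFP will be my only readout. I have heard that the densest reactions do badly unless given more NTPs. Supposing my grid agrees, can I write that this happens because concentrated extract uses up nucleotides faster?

You can call that the likeliest explanation, but not the established cause. The pattern itself needs no qualification: optimal NTP rises with extract concentration. At standard NTPs, 80 mg/mL extract gives about 80% less protein than dilute extract. Doubling them roughly triples its yield, tripling them brings no further gain, and extra NTPs inhibit dilute reactions.

Faster consumption would account for this by leaving too little adenine nucleotide to keep energy regeneration going. However, NTPs also bind magnesium, so they might help by removing an excess of the free ion. A GFP endpoint on your grid cannot separate these accounts.

Lay out 1×, 2× and 3× NTP at every extract concentration, where 1× is 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Add no-DNA wells for autofluorescence, and 80 mg/mL wells with 1× NTP and less magnesium to see whether that alone restores yield.

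If the grid agrees, write: "The NTP optimum increased with extract concentration, most likely reflecting faster nucleotide consumption, although magnesium binding may contribute."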